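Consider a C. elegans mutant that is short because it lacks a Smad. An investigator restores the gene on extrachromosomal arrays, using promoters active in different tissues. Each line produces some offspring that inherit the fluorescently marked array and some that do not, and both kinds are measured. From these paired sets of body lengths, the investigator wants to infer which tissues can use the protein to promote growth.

An array's effect on length depends on where the Smad is made, whether the promoter supplies it adequately, and which other tissues have it. A zero can therefore arise even when the targeted tissue contributes. The design follows from this.

1. **Define the response.** Siblings share a background and a plate, so use gain = 100 × (array-bearing mean / sibling mean − 1) for each line.
2. **Set the scale.** A faulty cassette would fail everywhere, so first measure its gain under the native promoter. Prefer a null mutant, because missense protein may interfere.
3. **Choose a suitable supply.** The collagen promoters rol-6 and dpy-7 can rescue a collagen mutant yet give no gain with a Smad. Correct location is thus insufficient, and elt-3 is the better first hypodermal driver, although its rescue is partial. Molt-linked cycling of collagen transcription is a possible but untested explanation.
4. **Let tissues act together.** For a hypodermal construct H that fails alone, co-inject it with pharyngeal constructs P, driven by myo-2 and marg-1. Calculate gain(P + H) − gain(P). A consistently positive difference suggests a hypodermal contribution. The combination can approach native rescue, so skipping this step can reverse your conclusion.
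5. **Remove other sources of length.** Arrays vary and picking adults selects for size, so found several lines from fluorescent larvae. Rescued worms mature earlier, so measure synchronized animals at 96 hours after egg laying at 20°C and again around 120 hours, when all are laying.
6. **Verify location.** Pharyngeal rescue could reflect hypodermal leakage. Inspect long-exposure reporter images, and confirm that those promoters driving dpy-7 cannot rescue a dpy-7 mutant.

The result shows which tissues can contribute, without proving that they are normally required. The promoter ranking is provisional and other labs' outcomes vary, so test it by comparing drivers with one cassette in one allele.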